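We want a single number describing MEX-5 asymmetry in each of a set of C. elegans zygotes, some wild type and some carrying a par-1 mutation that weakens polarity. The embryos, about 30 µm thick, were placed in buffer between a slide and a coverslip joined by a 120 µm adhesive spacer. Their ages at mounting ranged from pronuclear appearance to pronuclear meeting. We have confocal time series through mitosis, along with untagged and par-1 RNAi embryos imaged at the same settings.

The spacer is about four times as thick as an embryo, and that determines which recordings we can use. On an agarose pad, the coverslip deforms the egg, and deformation during polarity establishment may alter a weak mutant's gradient. One would then admit only zygotes already at maternal pronuclear migration or beyond when covered. Here the two glass surfaces cannot both touch an egg. Mounting age carries no history of compression, so young and old embryos all enter the standard calculation.

1. Begin with the signal. At fractional position x along the embryo, intensity is I(x) = kC(x) + B, where C is the concentration of tagged protein, k is a detection factor and B is background. This assumes an unsaturated detector and even illumination.

2. Fix the time. C changes through the cell cycle, and a shallow gradient may dwindle during mitosis. Select the midplane frame at nuclear envelope breakdown in every series.

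3. Reduce the noise. Average across a wide strip running from pole to pole, and set x to zero at the anterior and one at the posterior, so that eggs of different lengths correspond.

4. Choose the same two windows of x for all embryos. Their mean intensities are A = kCa + B and P = kCp + B, where Ca and Cp are the anterior and posterior concentrations.

5. Remove the additive term. The raw quotient A/P is pulled toward one by background, so estimate B from the untagged embryos and subtract it from both means.

6. Divide to eliminate k. This gives R = (A − B)/(P − B) = Ca/Cp.

7. Check the baseline. Uniform protein implies R = 1, so thoroughly depleted par-1 RNAi embryos should lie close to that value.

Finally, compare the mean and spread of R between genotypes, counting each embryo once and retaining those mounted youngest.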